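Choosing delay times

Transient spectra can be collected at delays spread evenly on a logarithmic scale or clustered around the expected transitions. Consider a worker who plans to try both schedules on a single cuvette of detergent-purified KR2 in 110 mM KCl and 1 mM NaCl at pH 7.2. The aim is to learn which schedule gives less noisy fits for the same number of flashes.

The choice of salt matters when a faint signal is to be credited to a particular ion. Under these conditions, KCl raises a small signal from the O intermediate, which can scarcely be seen in 1 mM NaCl alone. Reports vary from one laboratory to another, so such work calls for a local check against potassium-free buffer of equal sodium and pH, with transport measurements to identify the pumped ion.

Here, however, both schedules sample the same cuvette. Whatever the buffer contributes is present in both runs and cannot explain a difference between them. The ordinary comparison is sound, and no extra buffer is needed.

Hold temperature, flash energy and total flash count constant, and let the protein recover fully between flashes. Alternate the schedules over several repeats so that drift affects both alike. Fit every run with the same kinetic model, inspect the residuals, and calculate the spread of each fitted time constant. Adopt the schedule that gives the tighter estimates without systematic misfit.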